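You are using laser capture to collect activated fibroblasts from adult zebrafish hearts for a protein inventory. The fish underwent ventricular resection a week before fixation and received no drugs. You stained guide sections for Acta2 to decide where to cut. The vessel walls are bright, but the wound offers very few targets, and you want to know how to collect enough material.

Change the marker that guides your cuts. Bright vessels show that the stain works, but fibroblasts in resected zebrafish hearts activate without detectably inducing acta2. Locate them with a col1a2 reporter, exclude fli1a+ endothelium, and select areas where they express postnb and fn1a/b. Do not add GM6001 to obtain more targets. The extra interstitial Acta2+ cells under this metalloproteinase inhibitor lack the fibroblast reporter, so even labelling that sample "myofibroblast-like" would mislead. That evidence covers one reporter during the first week, so check overlap on your own guide sections.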